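# Mapping retinoic acid activity when RARβ stains weakly

## Two targets disagree in the late chick tailbud

A pathway's standard target gene can stain faintly in a tissue where another target shows that signalling is active. This happens with retinoic acid (RA) in the late chick tailbud. By in situ hybridisation, the usual readout, RARβ, stains the trunk neural tube but is weak in the tailbud at Hamburger-Hamilton stages (HH) 24/25. Yet by HH24, the tailbud expresses the RA-synthesising enzyme Raldh2 and has lost transcripts for the degrading enzyme Cyp26a.

Another RA target, Crabp2, gives a clear tailbud pattern. With treatments begun at HH19-22, its staining falls in most specimens when RA receptors or RA synthesis are blocked, and it rises with added RA.

Relying on RARβ alone could therefore lead you to dismiss RA signalling where it is present. Good trunk staining is no safeguard: it shows that the probe works, but not that the gene reports RA sensitively in the tailbud.

One possible reason for the mismatch is that the two genes have differently spaced RA response elements, which different receptor combinations may read. Alternatively, tailbud RA may simply be low, with Crabp2 easier to detect. Either way, faint RARβ staining does not establish that signalling is absent.

## Using Crabp2 as a readout

Crabp2 is a workable probe for the HH19-26 tailbud. At HH19-22, it marks mesoderm progenitors but not the chordoneural hinge, where the ends of the neural tube and notochord meet. It reaches the neural part of the hinge by HH24 and a few distal notochord cells by HH26, although RA dependence isn't established for these two sites individually. Read the staining as a qualitative map, since it does not measure RA concentration.

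## Checking RA dependence in your own tissue

For another tissue or stage, culture matched explants with vehicle or with antagonists of the RAR and RXR receptors, then stain both groups in parallel for Crabp2. In chick tailbud explants, LG100815 and LG101208 work when combined at 5 µM, and 24 hours is a reasonable starting exposure. If Crabp2 falls where RARβ is normally faint, RA signalling is active there.

## Choosing a probe

RARβ remains a suitable readout in chick trunk neural tube. Whether the mismatch extends to other tissues or species isn't established, so treat weak RARβ staining alone as inconclusive there. The mouse tailbud, unlike the chick's, appears not to make RA. In the late chick tailbud, probe for Crabp2 by default, and expect RA activity in the mesoderm progenitors even though RARβ is faint.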